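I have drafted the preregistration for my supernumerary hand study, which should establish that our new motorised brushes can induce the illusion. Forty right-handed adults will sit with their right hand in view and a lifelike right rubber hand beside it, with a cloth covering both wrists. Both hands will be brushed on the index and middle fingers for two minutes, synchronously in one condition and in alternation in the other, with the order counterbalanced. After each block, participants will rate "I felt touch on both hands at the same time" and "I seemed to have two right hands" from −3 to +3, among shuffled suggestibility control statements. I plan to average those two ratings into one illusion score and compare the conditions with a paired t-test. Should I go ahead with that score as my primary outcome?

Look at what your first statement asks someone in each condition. To agree, a participant has to feel touch on the rubber hand as well as their own, which is part of the illusion itself. Someone who merely watches the rubber being brushed should disagree in both blocks. The question for an average is then whether your control lowers this rating along with the feeling of having two right hands.

If the control kept the brushing synchronous and changed only the hand, say to a left one, I would worry. Ownership could fall while the duplicated touch persisted, and pooling would dilute the effect. But you keep the same right hand and change the timing. Alternation removes the match between seen and felt strokes that supports both experiences, so both ratings should fall together.

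Forty people in a counterbalanced, paired design give you good power for a moderate effect, and your control statements address general willingness to agree. Go ahead and register the average as your primary outcome with the paired t-test. You can also report the two item means so that readers see what each contributes.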